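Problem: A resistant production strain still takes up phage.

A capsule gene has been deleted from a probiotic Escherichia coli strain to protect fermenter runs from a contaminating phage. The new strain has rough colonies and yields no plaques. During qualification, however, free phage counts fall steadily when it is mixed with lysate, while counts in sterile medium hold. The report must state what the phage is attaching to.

Such binding is commonly blamed on a second receptor, but roughness cannot exclude leftover capsular polymer. Another equally rough mutant might bind almost nothing.

Test at least two different capsule mutants at matched densities, comparing free phage with sterile-medium controls at 10 and 60 minutes. Alongside the parent, run their polysaccharide from equal cell numbers on an alcian blue gel. Suspect residual polysaccharide if uptake grows only in strains retaining high-molecular-weight material. Investigate other receptors if uptake continues without it. Support comes from Klebsiella and is inconsistent, so confirm the pattern locally.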